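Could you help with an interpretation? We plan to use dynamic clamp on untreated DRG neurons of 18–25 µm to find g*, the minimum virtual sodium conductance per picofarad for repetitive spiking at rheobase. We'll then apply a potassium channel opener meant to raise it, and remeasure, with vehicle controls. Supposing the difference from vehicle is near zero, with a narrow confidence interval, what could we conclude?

Your cells start low on the scale, and a response can look feeble when it begins close to where it must finish. That happens with acute inflammatory mediators, which bring all sizes of neuron down to a similar g*. Medium–large cells fall by 45–65%, while small ones, already near their tipping point, manage only 10–30%.

That problem needs a downward push, though. You are testing for a rise, and a low starting value leaves plenty of room for one.

Keep the small cells and read the result at face value: at this concentration, the opener raises their threshold little, if at all. Measure at each condition's own rheobase as usual, and report the absolute difference with its interval.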